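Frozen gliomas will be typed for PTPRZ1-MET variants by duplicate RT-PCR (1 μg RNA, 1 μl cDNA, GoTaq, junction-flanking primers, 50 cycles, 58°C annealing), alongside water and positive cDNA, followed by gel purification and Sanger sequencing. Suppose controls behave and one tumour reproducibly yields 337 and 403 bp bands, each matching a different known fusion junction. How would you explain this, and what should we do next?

The size difference is the main clue. The bands differ by 66 bp, the length of PTPRZ1 exon 2, which fits the known junctions joining PTPRZ1 exon 1 or exon 2 to MET exon 2. A single genomic break downstream of PTPRZ1 exon 2 could supply both messages, with that exon retained in one and skipped in the other. Two independent rearrangements, in separate subclones or on separate chromosome copies, would give the same bands but require two rare events. Because splicing removes the genomic breakpoint, cDNA sequencing cannot distinguish these explanations.

Contamination deserves consideration, since 50 cycles can reveal a few molecules from the positive control or another tumour. Clean water controls and agreeing duplicates argue against sporadic carryover, although they would miss contamination of that particular RNA or cDNA stock. This is a modest risk, greater if the positive control carries one of the same variants.

A PCR artefact is less convincing. Heteroduplexes can produce extra bands, and template switching can produce deletions, but neither should reproducibly yield two clean sequences joined exactly at known exon boundaries. The high cycle number does mean that band intensity is a poor guide to abundance.

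The tumour therefore most likely expresses two genuine fusion transcripts, probably through alternative splicing of one rearranged gene, and should not be reported as carrying two genomic fusions. Next, confirm both in a fresh extraction from another piece of tumour, with a no-RT control, and measure their proportions by junction-specific quantitative or digital PCR. Then map the breakpoints in tumour DNA by capture or whole-genome sequencing, as the introns are large. A single break in PTPRZ1 intron 2 would support exon skipping, whereas separate breaks in introns 1 and 2 would indicate two rearrangements.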